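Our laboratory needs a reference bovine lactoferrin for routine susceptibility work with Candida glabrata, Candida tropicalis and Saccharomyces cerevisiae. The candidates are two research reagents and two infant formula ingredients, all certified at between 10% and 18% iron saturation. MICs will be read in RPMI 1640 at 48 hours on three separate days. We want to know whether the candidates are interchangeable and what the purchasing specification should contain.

**Prediction.** We will predict potency from fragment profiles. Similar iron figures do not make products interchangeable, because certain fragments are far more active than whole lactoferrin. We provisionally expect intact candidates to require 8 to 16 times the concentration of fragment-rich ones, even after depletion.

**Classification.** Before reading any MIC, we will classify each candidate by SDS-PAGE at 2 and 100 μg per lane, with MALDI-TOF confirmation. We will record extra material around 15, 20–30 and 50–60 kDa. Commercial grade will not substitute for this measurement.

**Treatments.** Each candidate will supply an untreated, a depleted and a loaded sample. Depletion will use 24 hours of dialysis against pH 3 citrate followed by 24 hours against water. Loading will use ferric nitrilotriacetate at a 2:1 molar ratio of iron to protein, followed by dialysis.

**Verification.** Doses will be based on protein measured after treatment, since unnoticed dilution would inflate MICs. ICP-MS will provide iron content, from which percent saturation is 100 × moles of iron / (2 × moles of lactoferrin).

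**Comparisons.** All twelve samples will share each run and endpoint, with a top concentration of 1,024 μg/ml. Growth at that level will be reported as an MIC above the range. For each yeast, MIC ratios between depleted candidates will measure the source effect, and ratios within a candidate will measure the iron effect. One dilution step will not establish a difference.

**Interpretation.** If inhibition remains after dialysis but disappears on loading, we will not attribute it solely to sequestration. Fragments may stay inside the membrane, and loading may suppress peptide release during incubation.

**Decision.** Candidates will be considered interchangeable only if their profiles and measured MICs agree. Support for the fragment explanation is narrow and indirect, so we will test a controlled digest of the most intact candidate before making fragment content a purchasing requirement.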